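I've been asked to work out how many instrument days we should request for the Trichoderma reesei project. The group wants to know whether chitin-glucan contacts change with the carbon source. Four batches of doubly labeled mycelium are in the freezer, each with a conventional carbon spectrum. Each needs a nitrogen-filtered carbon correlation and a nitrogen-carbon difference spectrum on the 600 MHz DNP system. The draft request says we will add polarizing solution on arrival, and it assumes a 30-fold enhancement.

My whole estimate hangs on that 30, which is a figure for mycelium ground in the radical solution. If we merely add the liquid and mix, the enhancement could stay near 1 however long we wait. The radical probably needs mechanical help to get among the wall polymers. Noise-limited time goes as the inverse square of sensitivity, so a planned hour could become about 900 hours. No contingency allowance covers that.

I'll therefore write the preparation into the request and ask for a short test slot first.

1. I'll make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume.
2. For each batch, I'll combine 50 µL with about 5 mg of washed, moist mycelium.
3. I'll grind them together with a mortar and pestle for 10–15 minutes. A quick knead won't do, even if we're running late.
4. I'll pack about 3 mg, still well hydrated, into a 3.2 mm sapphire rotor and bring it to about 100 K.
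5. I'll collect otherwise identical carbon cross-polarization spectra with and without microwaves, then compute ε = I(on)/I(off) at 99–105 ppm. Glycerol peaks can't vouch for the wall.
6. I'll measure buildup on the same anomeric signals, looking for 3–5 seconds alongside ε near 30.

A weak wall response, particularly with slow buildup or strong solvent enhancement, sends that batch back to the mortar. If the solvent is unenhanced too, I'll have the radical and microwaves checked. I'll also rerun the conventional spectra after grinding, so that we don't mistake handling damage for an effect of carbon source.

The benchmarks come from very little evidence and may not fit Trichoderma. Provisionally, I'd allow hours for each filtered spectrum and about a day for each difference spectrum, or roughly five days altogether. I'll commit to a number once I have each batch's measured enhancement and signal-to-noise ratio.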